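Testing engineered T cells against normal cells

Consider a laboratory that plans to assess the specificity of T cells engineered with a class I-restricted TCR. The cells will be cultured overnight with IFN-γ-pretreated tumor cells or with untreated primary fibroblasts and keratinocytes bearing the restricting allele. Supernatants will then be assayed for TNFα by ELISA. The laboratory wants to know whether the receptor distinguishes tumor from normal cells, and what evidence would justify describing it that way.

A specificity claim depends on the negative wells, and an ELISA shows only whether one secreted product has accumulated there. A strong tumor signal does not validate those negatives, because IFN-γ pretreatment raises MHC class I on the tumor while the normal cells remain untreated.

There is a concrete reason to look further. In five-hour flow assays using a CD8-enriched human T cell line, some self-reactive mouse TCRs give barely any TNFα on normal splenocytes but clear surface CD107a, a marker of degranulation. TNFα nevertheless detects them on pretreated tumor. An overnight ELISA with other effectors and tissues may or may not share this blind spot, so the laboratory should measure both responses.

First, prepare a flow cytometry plate alongside the ELISA plate, using the same effectors and targets. Include medium alone and an irrelevant TCR on every target. If the receptor is murine and the effectors are human, coexpress mouse CD8α/β.

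Second, add CD107a antibody directly to the flow cocultures. For human effectors, a starting recipe is anti-human CD107a-APC at 1:40, followed after one hour by brefeldin A (GolgiPlug) and monensin (GolgiStop) at 1:1000 each. Stain at five hours and read CD107a with intracellular TNFα. Keep the inhibitors out of the ELISA plate, since they block secretion.

Third, compare sensitivity on the normal cells themselves. Pulse them with a known peptide they do not already present, in threefold dilutions extending to no response, and add effectors bearing the matching TCR. Include unpulsed targets and an irrelevant TCR. Read both flow markers in the same wells, and run the ELISA on a duplicate series.

Fourth, let that titration set the rule. If CD107a rises above background at lower doses than TNFα, it becomes the primary readout, and receptors cleared by TNFα alone are retested. Otherwise, both are retained and a clear response by either counts.

The laboratory should call its receptor self-reactive if CD107a on fibroblasts or keratinocytes clearly exceeds the irrelevant-TCR control, even with a blank ELISA. It should report the receptor as unreactive to these cells only if both CD107a and TNFα stay at background.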